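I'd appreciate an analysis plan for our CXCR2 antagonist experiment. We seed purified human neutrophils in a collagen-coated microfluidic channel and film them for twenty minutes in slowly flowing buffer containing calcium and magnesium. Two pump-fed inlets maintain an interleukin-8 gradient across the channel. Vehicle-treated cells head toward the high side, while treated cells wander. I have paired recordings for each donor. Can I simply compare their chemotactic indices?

Yes, use that comparison. Buffer becomes a problem when neutrophils take their direction from growing thrombi, because that guidance needs whole blood to keep flowing. Your pumps supply the gradient, so it does not depend on arriving platelets, and you can keep your medium.

For each crawling cell, divide net displacement toward the high interleukin-8 side by total path length. Average this index within each donor and condition, then test the paired differences. Report speed alongside it, so that readers can distinguish poor steering from reduced movement.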